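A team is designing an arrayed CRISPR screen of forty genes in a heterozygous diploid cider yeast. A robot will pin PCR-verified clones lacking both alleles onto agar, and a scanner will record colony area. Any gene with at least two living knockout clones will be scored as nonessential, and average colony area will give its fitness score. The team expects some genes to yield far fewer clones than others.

**1. Why might two matching clones fail to justify either score?**

Both could have loss of heterozygosity (LOH) spanning most of the target chromosome, which neither the scanner nor deletion PCR identifies. Recovery of only such nulls is known at *KSR1* in SC5314-derived *Candida albicans*, so the team should check its own targets. The LOH might allow survival, or it might be a product of editing. Whichever is true, those clones show viability only in a changed background, and their colony areas cannot be assigned to the deletion.

**2. What should be done before pinning?**

For each target, choose a few sites that are heterozygous in the parent, some adjoining the gene and some on each chromosome arm. Genotype them in the parent, all knockouts and unscreened controls put through the same editing procedure. Controls from another method or parent would not be a fair comparison.

Next, sequence the clones destined for the array and their immediate parent. Graph the fraction of reads carrying the alternate allele at every parental heterozygous site. Consecutive values near 0 or 1, where the parent gives about 0.5, reveal LOH. Examine the target's flanks closely for small tracts.

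Finally, divide the genome into 500-base windows and estimate copies as 2 × mean window depth / median nuclear depth. Copy-neutral LOH stays around two, while loss of a chromosome brings it to about one.

**3. How should the genes then be scored?**

Score them from clones with parental heterozygosity and no other suspect changes. For a gene without such clones, LOH that also appears in controls makes a different method or further screening the first thing to try. LOH restricted to knockouts calls for trying a conditional shut-off in a confirmed heterozygous strain. Until suitable strains give an answer, enter that gene's essentiality as unresolved and leave its fitness score blank.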